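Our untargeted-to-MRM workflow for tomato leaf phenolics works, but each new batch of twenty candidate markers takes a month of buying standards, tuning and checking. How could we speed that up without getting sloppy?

Buy standards last, and only for markers that survive a screen in real extracts. That should cut the bench work to a week or two per batch.

- Remove isotopes, adducts and in-source fragments first, since twenty features are often fewer compounds.
- Take three or four transitions per candidate from your discovery MS/MS spectra. Using the same column and gradient on both instruments makes retention times easy to transfer.
- Optimise on pooled leaf extract, testing collision energies from 10 to 50 eV in Skyline or your vendor's software. Keep the two cleanest transitions and leave source settings fixed.
- Run one standard check sequence with blanks, six pooled injections and a five-point dilution series. Keep candidates with CVs below 20%, proportional response and stable ion ratios.
- Rerun about twenty discovery samples to confirm that the group differences hold, then order the survivors' standards together and inject them in mixes, keeping isomers apart.

Report compounds as putative, with relative abundances, until a standard matches. Watch the caffeoylquinic acid isomers particularly, because they share transitions and need chromatographic separation. Save full recovery and matrix effect validation for markers needing absolute concentrations.

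If delivery is the main delay, a phenolics library may pay for itself. Either way, freeze plenty of single-use aliquots of the pool now to link future batches.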